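Anyone who finds two boxes of insect larvae equally warm at harvest might assume that they were reared at the same temperature. Yet moist feeds heat themselves on different schedules, probably through microbes and larval growth. One box may have been far hotter midway, leaving diet to take all the blame for poor growth.

A final sample also misleads when an oily drug formulation is digested in a laboratory vessel. The drug concentration in the watery phase can plunge within minutes and then partly recover, possibly because early digestion products briefly overload the medium. In both cases, a large difference has shrunk before anyone measures it.

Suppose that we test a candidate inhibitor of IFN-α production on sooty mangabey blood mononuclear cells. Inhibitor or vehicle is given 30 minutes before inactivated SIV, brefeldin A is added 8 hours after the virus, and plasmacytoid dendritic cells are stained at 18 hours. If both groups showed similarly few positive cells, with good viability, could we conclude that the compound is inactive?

Here too, two treatments are compared only after they have had time to converge. The vehicle culture resembles the box that heats early and then cools, and the stain resembles the final thermometer reading, because it misses everything secreted before the block. Once the control response has waned, even an excellent inhibitor has little left to suppress. A useful compound might be discarded, so the result would settle nothing about its activity.

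Mangabey cells induce IFN-α strongly within 2 hours of meeting inactivated SIV, and wind down earlier than rhesus macaque cells. Repeat the experiment on blood processed at once, since holding it for a few hours may also depress the response. Add brefeldin A at 10 µg/mL at 2 hours in both groups, and keep the 18-hour harvest. Confirm that the vehicle group stands clearly above unstimulated background, which should be below 2%, before calculating inhibition.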